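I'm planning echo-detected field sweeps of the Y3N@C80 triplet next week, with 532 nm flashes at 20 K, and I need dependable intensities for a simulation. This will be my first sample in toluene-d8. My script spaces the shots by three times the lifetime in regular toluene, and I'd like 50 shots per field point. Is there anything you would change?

Yes, reset the shot spacing. Although this fullerene carries no hydrogens, its triplet appears to last roughly a third longer in frozen toluene-d8. Your script would then leave about 10% alive at each new flash, twice as many as before, distorting your intensities.

On the new sample, scan the flash-to-echo delay across about five expected lifetimes and take the slow decay constant as τ. Halve the laser rate until τ and the signal per shot hold steady. Then run your sweeps with shots at least 5τ apart.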